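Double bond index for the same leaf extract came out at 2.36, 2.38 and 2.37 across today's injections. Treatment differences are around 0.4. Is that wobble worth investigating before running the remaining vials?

No, carry on with the remaining vials. Your three values have a standard deviation of 0.01, or about 0.4% of the mean, which is good injection repeatability. The treatment differences are about 40 times that, so the wobble won't affect your conclusions. Small variations in injection and peak integration are enough to explain it, and three values going up and then down show no sign of drift.

For the rest of the run, ordinary precautions are all you need.

1. Randomise or interleave the treatments, so that any slow change in the instrument can't look like a treatment effect.
2. Reinject this extract every ten or so samples and at the end. It makes a useful check sample, and you already know what it should read.
3. Keep the integration settings the same throughout, and glance at the baselines on the trienoic peaks, since they carry the most weight in the index.
4. Keep waiting vials tightly capped, cool and dark, because polyunsaturated fatty acids oxidise and that lowers the index. If the run is long, split the check extract between several vials so that you aren't repeatedly sampling through a pierced septum.

One injection per vial is enough at this precision. Any spare instrument time is better spent on more independently grown and extracted samples, since variation between plants will almost certainly exceed variation between injections. In the analysis, average these three readings and count them as one sample.

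I'd only stop if the check extract moved steadily in one direction or shifted by more than about 0.05, which is a practical working limit given the size of your effect. In that case, inject a fresh aliquot first. If it reads normally, the old vial had deteriorated. If it is also off, check the integration, then the septum and liner, and rerun the samples since the last good check.

Keep today's figures for your methods section, where you can report them as injection repeatability.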